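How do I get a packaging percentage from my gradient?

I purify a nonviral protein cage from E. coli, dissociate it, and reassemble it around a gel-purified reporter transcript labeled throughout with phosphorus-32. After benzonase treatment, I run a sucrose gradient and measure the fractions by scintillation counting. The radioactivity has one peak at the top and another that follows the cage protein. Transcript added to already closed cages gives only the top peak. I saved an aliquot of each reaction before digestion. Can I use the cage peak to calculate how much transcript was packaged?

Yes, divide the radioactivity in the cage peak by the radioactivity that went into the reaction.

Nuclease-resistant RNA in a particle band can mislead when you measure it by sequencing, absorbance or a dye. Those methods also detect RNA in cellular complexes that copurify with the particles, and you then need the same fraction from identically processed cells lacking cages. You are counting a label present only on the transcript you supplied. Bacterial RNA contributes no counts, so that extra preparation is unnecessary. Your closed-cage sample also shows that transcript left outside does not end up in the peak.

Work through the calculation as follows.

1. Subtract the counter blank from every reading. Use the same counting conditions throughout, and correct for quenching if sucrose affects your efficiency.
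2. Correct readings taken on different days to one date. Multiply each by 2 raised to the power t/14.3, where t is the number of days since that date.
3. Scale each aliquot to the volume of its whole fraction. Scale the saved input to the amount of reaction loaded on the gradient.
4. Add the counts across the cage peak, choosing its boundaries by the same rule in every run.
5. Calculate percent packaged as 100 × cage-peak counts / input counts.
6. Add up all fractions, including any pellet, and compare the total with the input. If much is missing, say that your percentage may underestimate packaging.
7. Repeat with independent assemblies, ideally three, and report the mean and spread.

Because the label runs throughout the transcript, the result is the share of its nucleotides that were protected. To describe the cargo as full length, also run RNA from the peak on a denaturing gel beside the starting transcript and image the label.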